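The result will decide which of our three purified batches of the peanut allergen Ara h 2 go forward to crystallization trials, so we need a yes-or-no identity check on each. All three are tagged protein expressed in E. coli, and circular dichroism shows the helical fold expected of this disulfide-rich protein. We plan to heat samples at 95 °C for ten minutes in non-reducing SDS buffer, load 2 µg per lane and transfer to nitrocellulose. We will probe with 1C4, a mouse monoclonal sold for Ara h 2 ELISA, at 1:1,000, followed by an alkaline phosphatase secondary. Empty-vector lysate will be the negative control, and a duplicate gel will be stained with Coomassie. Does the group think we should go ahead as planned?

An antibody sold for ELISA may recognize a folded surface, so my first concern is whether the 1C4 epitope will survive hot SDS. Ara h 2 is a small, exceptionally heat-stable albumin whose helices are tied together by four disulfide bonds. SDS disrupts noncovalent contacts but cannot cleave those bonds, and ten minutes at 95 °C in ordinary sample buffer should leave most of them intact. With no reducing agent present, the core stays cross-linked and can recover its shape as detergent is removed during transfer and washing. Even a conformational epitope therefore has a good chance of being there on the membrane.

That depends on the disulfides having formed in the first place, which E. coli does not guarantee. However, Ara h 2 loses much of its helical structure without them, and these batches show the expected fold. Circular dichroism cannot prove every pairing, but it makes wholesale misfolding unlikely. Any substantial disulfide-linked oligomers would also appear as higher bands on the non-reducing Coomassie gel.

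Could such a small protein pass through the nitrocellulose? At roughly 17 to 20 kDa before adding the tag, some might. But 2 µg is on the order of 100 picomoles, and alkaline phosphatase detection works with nanograms. Retaining only a tenth would still leave 200 ng, ample for a yes-or-no answer at an ordinary antibody dilution.

That leaves a false positive from a bacterial contaminant or the secondary antibody. The empty-vector lane tests both, and the duplicate gel shows whether the reactive band is also the main purified species. Intact disulfides may shift its apparent size a little, but they will do so equally on both gels, so the comparison holds.

I am fairly confident that this blot will give a trustworthy identity call on each of the three batches, because the sample preparation preserves the bonds that hold this protein together and the controls make a positive band interpretable. Go ahead as planned.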